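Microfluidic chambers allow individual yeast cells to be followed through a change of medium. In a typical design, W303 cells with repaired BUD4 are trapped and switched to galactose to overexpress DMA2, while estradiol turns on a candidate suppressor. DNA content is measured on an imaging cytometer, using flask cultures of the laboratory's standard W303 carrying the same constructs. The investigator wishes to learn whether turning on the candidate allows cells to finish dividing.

The chamber and the flask must be compared at the same genotype, and both genotypes must be studied. Standard W303 has a truncated form of Bud4, a stabilizer of split septin rings, and repairing it can alter suppression. With excess Dma2, hyperactive Tem1 supports septin clearance and proliferation under either allele, but restores division, as judged by DNA content, only under the truncation. Assigning one allele to each instrument can therefore suggest full rescue in trapped cells that never divided. Standardizing on the repair can conceal a real rescue.

**Design.** Cross four conditions (control, defect, suppressor, and both) with the two alleles to give eight strains. Mark them identically, for example with Shs1-mCherry and Myo1-GFP. A BUD4 deletion cannot represent the truncation, because deletion itself relieves the septin block.

**Populations.** Perform spot assays and cytometry on the whole set. Add galactose 30 minutes before release from G1, keep estradiol treatment uniform, and collect samples into the second cycle. Reappearance of 1C cells signifies division, and accumulation of 4C cells signifies replication without separation. Examine uninduced cultures too, since full-length Bud4 can impair some strains before induction.

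**Single cells.** Load the four repaired strains and, at minimum, the truncated defective and suppressed strains. Image at intervals of about two minutes, because splitting normally leads constriction by only four to five. Record collars as split, cleared or persistent, as rescue often occurs without double rings. Record constriction independently, and use rebudding to distinguish cytokinesis failure from mitotic arrest.

**Interpretation.** Verify the unsuppressed defect under each allele, combine that allele's readouts, and compare backgrounds last. Constriction without 1C recovery suggests faulty septation or separation. Colonies establish only eventual proliferation. State the rescued steps for each allele.

This unexplained effect is known only from W303 with weakened mitotic exit signaling. Some suppressors escape it, including Cdc14 tethered to spindle pole bodies, so every candidate requires the comparison.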